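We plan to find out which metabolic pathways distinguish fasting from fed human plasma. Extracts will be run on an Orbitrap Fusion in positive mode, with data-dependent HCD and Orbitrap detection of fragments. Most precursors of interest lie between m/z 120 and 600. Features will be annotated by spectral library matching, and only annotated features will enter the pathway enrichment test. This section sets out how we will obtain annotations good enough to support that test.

The natural first choice is to copy a Q Exactive method and start every HCD scan at m/z 50. On a Fusion, that can give poor spectra for precursors above about m/z 250, with weak fragments beyond roughly five times the scan's lower limit, called the first mass. Heavier metabolites could then go unannotated, leaving their pathways underrepresented. Results differ between labs, so we will test our instrument before running plasma.

1. We will infuse a standard near m/z 400 that has fragments on both sides of 250.
2. We will alternate first masses of 50 and 85 several times, changing nothing else.
3. We will compare absolute intensities. The instrument counts as affected if fragments above 250 reproducibly gain at 85 while those at 85–250 change little.
4. If it is affected, we will set 85 and confirm that our standards show their expected heavier fragments and match the library well.
5. Because 85 may still weaken ions above about 425, we will compare it with a higher start on a heavier standard if annotation needs those ions. If they gain, we will try one fifth of the heaviest needed fragment's m/z, such as 120 for 600. That is an extrapolation and costs more small fragments.
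6. Where an annotation needs ions below 85, we will try an extra injection starting at 50. This takes sample and time for an unproven benefit, so we will confirm that those ions appear.

Is starting at 85 certain to give good spectra? No. It is workable, but it has not been shown to be the best value, and the evidence for the loss amounts to a few unquantified spectra.

We will acquire the plasma from m/z 85 if the heavier ions gain while the lighter ones hold steady, and from 50 if they do not gain.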